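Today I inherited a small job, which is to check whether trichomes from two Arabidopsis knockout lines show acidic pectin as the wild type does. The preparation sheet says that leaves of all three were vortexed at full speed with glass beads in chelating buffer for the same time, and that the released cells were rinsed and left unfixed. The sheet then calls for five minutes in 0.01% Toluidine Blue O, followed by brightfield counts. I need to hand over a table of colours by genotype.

Is five minutes long enough? It would worry me if these cells had come off the leaves by gentle magnetic stirring. Trichomes collected that way mostly look clear after a brief stain and need about an hour, probably because they are less injured and so less permeable. Their paleness is then easy to misread as a lack of pectin.

Mine were all vortexed, however, and vortexed trichomes mostly go pink-purple within five minutes. The reason for a long incubation does not apply, so I will follow the sheet as written.

I will add 20 µL of 0.02% dye to 20 µL of each suspension, wait five minutes, and mount in water. I will sort whole trichomes into pink-purple, blue-green, mixed and faint/unstained, and express each class as a share of everything I examine. Speckled pink-purple counts as positive, while clumps stuck to the outside do not. The wild type will show me that the dye is working. Since all three genotypes were handled alike, I can compare them directly, and confirm any pale knockout with Ruthenium Red.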